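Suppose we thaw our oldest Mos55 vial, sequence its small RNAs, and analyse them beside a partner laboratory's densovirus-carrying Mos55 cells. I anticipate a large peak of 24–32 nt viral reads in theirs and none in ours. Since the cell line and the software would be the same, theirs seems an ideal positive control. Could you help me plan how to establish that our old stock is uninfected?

Your positive control comes from a different stock. It would show that the software can find densoviral reads, but it cannot show that your cells would yield them if infected. In this very line, one RT-PCR-positive stock can be rich in viral piRNAs while another has no detectable densoviral small RNAs. Culture history, other resident viruses and RNA preparation can also differ between laboratories.

Integrated viral sequence might supply the piRNAs in some stocks, or a stock without reads might hold little virus or a variant that strict mapping misses. You need the same direct test whichever explanation applies.

First, divide total RNA from your thawed culture into an untreated sample, a DNase I sample and an RNase A sample, so that you can recognise carried-over viral DNA. Digest 10 µg of RNA per treatment for 30 minutes at 37°C, then heat to 65°C. Clean up by phenol–chloroform extraction and isopropanol precipitation.

Next, prepare random-primed cDNA and run PCR for two densoviral regions and a host ribosomal protein gene. Include reactions with no template and with no reverse transcriptase. Your partner's material, if confirmed positive by RT-PCR, makes a suitable known positive here.

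Then compare the two viral regions, which should give the same answer. DNase-resistant signal that depends on reverse transcriptase indicates transcripts. RNase-resistant signal indicates DNA, and PCR on extracted DNA offers a further check on that. Integrated sequence also amplifies, so a band alone does not prove active replication.

Finally, enter the PCR result and the small RNA result separately in your records. The empty profile you anticipate would, by itself, leave infection undetermined.

Report the virus as not detected only if the direct test is negative and its controls work. Handle the old stock as infected if it is a confirmed positive, however different the two profiles look.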